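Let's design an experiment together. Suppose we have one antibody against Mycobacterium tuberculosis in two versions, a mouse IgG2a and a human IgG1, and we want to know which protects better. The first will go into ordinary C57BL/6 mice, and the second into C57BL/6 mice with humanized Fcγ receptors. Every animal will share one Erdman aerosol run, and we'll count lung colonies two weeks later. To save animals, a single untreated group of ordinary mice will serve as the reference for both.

Now imagine that the human version does nothing at all. It could still look protective, because at two weeks humanized mice have lower lung counts than ordinary mice without any treatment. By four weeks that difference is gone. The receptors might be responsible, or something about the colony, such as its microbiota, but the cause is unsettled.

So each strain needs its own controls. That still leaves the date, because a low control count can squeeze the range in which real protection would show.

For the humanized arm, three weeks works. You deliver about 18 colony-forming units, inject 50 μg of antibody intraperitoneally one day before infection and ten days after, and plate lungs around day 21. A good antibody such as P1AM25 takes off about one log.

Two weeks is still fine for mouse IgG2a in ordinary mice, though reductions from different hosts on different days won't give you a clean ranking. We'll therefore ask whether each version protects against its own controls, and harvest the humanized arm on day 21.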